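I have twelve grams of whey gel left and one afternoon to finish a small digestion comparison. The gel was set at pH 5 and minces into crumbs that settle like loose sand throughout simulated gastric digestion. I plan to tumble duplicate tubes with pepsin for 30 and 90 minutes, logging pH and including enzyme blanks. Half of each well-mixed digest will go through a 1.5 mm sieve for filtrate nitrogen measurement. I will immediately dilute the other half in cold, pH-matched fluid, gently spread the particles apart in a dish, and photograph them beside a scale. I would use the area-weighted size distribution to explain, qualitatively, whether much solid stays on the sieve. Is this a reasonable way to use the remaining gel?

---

What I am counting on is that the particles I photograph are the same objects that meet the sieve. One half gets diluted and spread apart while the other does not, so the two could differ in a way I would never see in the pictures.

Suppose they do differ. Pepsin could soften the crumb surfaces until they stick together, and tumbling could gather them into clumps wider than 1.5 mm. The sieve would hold those back, while my spreading would separate them into small pieces. I would then have plenty of retained solid and a photograph saying it should have passed. But that needs a cohesive digest, and these crumbs settle like loose sand throughout digestion. That also fits what I know of whey gels set near their isoelectric point, which tend to be particulate and crumbly. Spreading should mostly separate grains that were merely touching.

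Could the particles change while waiting for the camera? Cold dilution slows pepsin considerably, and matching the pH removes the main reason for swelling or shrinking. With immediate handling, I doubt that many would cross the sieve threshold.

Area weighting might mislead me too, since it is not mass weighting, and an elongated crumb can pass through end first. That would matter if I were predicting a retained percentage. I only want to say whether coarse material is abundant, and area weighting keeps countless tiny specks from dominating that judgment. Filtrate nitrogen will include both dissolved protein and fine solids, which suits a question about passage, and the blanks show how much passes without enzyme.

The sandy behaviour does leave one practical risk. Crumbs can sink between mixing and pouring, leaving one half with most of the large pieces. I will keep each digest moving as I divide it, using an opening much wider than the crumbs.

I am fairly confident that the photographs will represent what the sieve sees well enough for a qualitative explanation. This is a reasonable use of the twelve grams, and I will run it this afternoon.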